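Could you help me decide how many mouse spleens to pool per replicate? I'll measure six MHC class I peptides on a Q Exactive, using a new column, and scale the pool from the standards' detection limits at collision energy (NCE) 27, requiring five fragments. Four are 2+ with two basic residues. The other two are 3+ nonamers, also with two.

Carryover from old samples won't trouble a new column. I'm more concerned that dissimilar targets get one treatment, which shortchanges any whose needs lie far from it. In RNA sequencing, gentle read trimming suits some assembly programs but makes another miss many genes, probably through leftover errors.

Your 3+ ions may be the ones shortchanged, probably because a spare proton makes them fragile. Their detection limits would look poor, and you'd use more mice than necessary.

Once charge exceeds the count of Arg, Lys and His, the best NCE can be in the mid-teens, perhaps ten below the 2+ form's, even for the fifth strongest fragment. Those values come from an Exploris 480, so check yours. Sweep from your lowest available setting to 42 in steps of 2, maximize that fragment for each precursor, and only then measure detection limits and size the pools.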